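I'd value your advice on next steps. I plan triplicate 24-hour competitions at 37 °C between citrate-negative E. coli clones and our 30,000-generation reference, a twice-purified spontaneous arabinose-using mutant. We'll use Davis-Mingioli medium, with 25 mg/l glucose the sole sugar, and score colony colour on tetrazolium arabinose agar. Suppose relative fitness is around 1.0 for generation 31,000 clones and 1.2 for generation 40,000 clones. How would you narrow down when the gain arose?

A cell entering this competition lags, grows on glucose for several hours, then spends most of the day in stationary phase. Provided both competitors are first conditioned separately in the same medium, they begin in comparable states, and the 24-hour count captures the whole cycle.

Throughout the wait, the cell is surrounded by citrate, which Davis-Mingioli medium contains in excess of the glucose. Could that distort the comparison? Citrate-negative cells cannot grow on it aerobically, and a citrate-using mutant is very unlikely to arise and expand within one day. With no citrate users present, the dicarboxylates they release are also absent, so the assay measures fitness in the glucose cycle alone.

The reference could also carry a cost from its arabinose mutation or a hitchhiker. Such effects are usually small, and a constant cost would affect both comparisons similarly, so it would not explain a rise from 1.0 to 1.2.

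The gain can therefore be bracketed with the same assay. Compete several citrate-negative clones from frozen samples at about 33,000, 35,000 and 37,000 generations against the same reference, including both endpoints in each block. Then test the available samples, typically 500 generations apart, within the interval showing the rise. Intermediate values would suggest several steps, while a mixture of low and high clones would suggest a fitter type spreading. Sequencing clones on either side would identify candidate mutations and distinguish change within a lineage from replacement by another. The resulting date marks when fitter cells became common enough to sample, somewhat after they first arose.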